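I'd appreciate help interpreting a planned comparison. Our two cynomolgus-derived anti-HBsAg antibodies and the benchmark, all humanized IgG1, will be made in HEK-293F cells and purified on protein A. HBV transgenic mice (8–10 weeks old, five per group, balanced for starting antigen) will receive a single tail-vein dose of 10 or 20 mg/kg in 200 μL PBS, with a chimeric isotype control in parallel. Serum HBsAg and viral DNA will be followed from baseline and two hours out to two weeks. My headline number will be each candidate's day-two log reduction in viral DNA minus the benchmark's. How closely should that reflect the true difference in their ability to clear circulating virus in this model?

Let's start with what the DNA assay sees: genomes extracted from serum, whether or not antibody coated the virions. Antibody can mask HBsAg in an immunoassay, but extraction strips it away. If a candidate bound virus without clearing it, we would see DNA stay near the isotype level, even if measured antigen fell.

Next we ask whether human Fc could create misleading suppression in mice. Human IgG1 engages mouse Fc receptors effectively, and all three antibodies share that Fc and production system. Any general mismatch effect should largely cancel on subtraction, while the isotype reveals antigen-independent suppression. To change the ranking, the mismatch would have to favor one antibody substantially, which we have little reason to expect. Mouse anti-human responses take roughly a week, too late for day two.

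Could continuing antigen production exhaust the antibody? We are giving roughly 200–500 μg per mouse, so rebound is more likely later, and the two doses and time course would expose an early one.

We should therefore expect the headline number to reflect the true day-two difference in clearance in this model closely, comparing matched doses with DNA above the quantification limit. The later samples will tell us about durability.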